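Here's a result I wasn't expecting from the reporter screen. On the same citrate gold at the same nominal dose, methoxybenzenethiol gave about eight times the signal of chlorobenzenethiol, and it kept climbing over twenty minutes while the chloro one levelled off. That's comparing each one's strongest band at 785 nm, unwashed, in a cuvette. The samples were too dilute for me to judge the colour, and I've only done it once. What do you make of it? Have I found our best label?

Possibly, but my bet is that the methoxy sample was aggregating. Thiols displace the citrate whose negative charge keeps gold stable. Assuming yours are the para isomers, electron-donating methoxy tends to leave less charge than electron-withdrawing chloro, perhaps because less of it binds as charged thiolate. The gaps between clumped particles then give far more signal. Eightfold is a lot for two similar, nonresonant thiols, and a steady climb fits clusters forming.

Slower adsorption or higher final coverage could also contribute, as could a dosing difference from an oxidised or poorly dissolved stock.

The quickest test is UV-Vis, which will work even when you can't see the colour. Make fresh stocks and follow both samples from 400 to 900 nm for thirty minutes, alongside Raman and a solvent-only gold control.

- If a shoulder grows at 650 to 850 nm as the Raman signal rises, it's aggregation. Lower the dose, add PEG-thiol sooner, or switch to a strongly electron-withdrawing para group (high positive Hammett constant), such as nitro or cyano.
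- If the plasmon peak only shifts a nanometre or two while the signal climbs, slow adsorption is more likely. Let both reach a plateau before comparing, and check with DLS if you can, since a few dimers can dominate the signal.
- If fresh stocks close the gap, it was probably dosing or mixing.

To rank them properly, make three independent preparations of each at about 0.1, 0.3 and 1 µM reporter for OD 1 gold, keeping ethanol at or below 1%. Incubate for the same time, add 5 kDa PEG-thiol to about 10 µM for an hour, and wash. Compare band areas among samples that remain unaggregated, normalised to absorbance at 450 nm to correct for gold lost in washing. Spiking the same amount of ethanol into each, say 5%, gives you an internal standard near 880 cm⁻¹.

If single particles are too dim, deliberately aggregate both without PEG using the same salt dose, and read at a fixed time for a rough ranking. If methoxy still wins with aggregation matched, and its bands are clear of your other labels, use it, provided the tags redisperse after washing. A marginally stable coating may only fail when spun.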